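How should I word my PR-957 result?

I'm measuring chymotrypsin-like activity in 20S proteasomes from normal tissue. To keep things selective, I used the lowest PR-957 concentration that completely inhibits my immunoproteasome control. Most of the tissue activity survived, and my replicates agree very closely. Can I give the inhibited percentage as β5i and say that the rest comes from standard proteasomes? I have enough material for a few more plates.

Best answer: Written that way, your result could understate β5i and credit standard proteasomes with activity that isn't theirs. Tissue can contain the single intermediate, β1–β2–β5i, which needs more PR-957 than either immunoproteasome or the β1i–β2–β5i double intermediate. Imagine it provides a fifth of your signal and your dose blocks only half of it. You would be ten percentage points low in every replicate, however tight the error bars.

Spend those plates on recalibrating against that subtype.

1. Borrow or prepare all four proteasome types. For the single intermediate, start from cells with standard proteasomes, strongly overexpress β5i, and purify the 20S. Blot it to make sure β5 is gone, since leftover β5 would mimic resistance.
2. Make dose curves for each type and your tissue, spanning about 10 nM to 10 µM. Use Suc-LLVY-AMC, equal enzyme concentrations and one fixed pre-incubation. Work out I = 1 − treated rate/vehicle rate.
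3. Pick the point where the single intermediate is completely off and standard proteasome is still unaffected. It may be near 1 µM for 30 minutes at 37°C. If no such point exists, pick the biggest gap between them. Don't just use the top dose, or you'll count β5 as β5i.
4. Provided activities add, your share is (I_tissue − I_standard)/(I_reference − I_standard). Plug in immunoproteasome for the low estimate and single intermediate for the high one.
5. Pull out β5i with an antibody and see whether the resistant signal goes down.

If you can't get the intermediate, use the strongest dose your standard control tolerates and write "at least" before the percentage. A continued decline in your tissue curve, after immunoproteasome has bottomed out and before standard proteasome responds, is a hint that intermediates are present.

For now, say that the remaining activity "may include standard proteasomes and incompletely inhibited single intermediates." Support for this sensitivity difference is limited and comes from engineered human cells, so confirm it in your own curves.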